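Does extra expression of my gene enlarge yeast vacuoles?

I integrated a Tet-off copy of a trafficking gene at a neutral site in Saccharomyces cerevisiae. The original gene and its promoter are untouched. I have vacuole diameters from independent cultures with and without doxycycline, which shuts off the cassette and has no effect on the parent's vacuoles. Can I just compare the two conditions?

Yes. That comparison can mislead when the regulated copy is the cell's only copy. Such a strain has lost native control of the gene and may be partly defective before any drug is added, so it needs checking against wild type and a native-promoter add-back.

Your original gene is intact, and doxycycline removes only the extra expression you are asking about. Divide the mean diameter without drug by the mean with drug for each culture, and report the average ratio with its confidence interval across cultures.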